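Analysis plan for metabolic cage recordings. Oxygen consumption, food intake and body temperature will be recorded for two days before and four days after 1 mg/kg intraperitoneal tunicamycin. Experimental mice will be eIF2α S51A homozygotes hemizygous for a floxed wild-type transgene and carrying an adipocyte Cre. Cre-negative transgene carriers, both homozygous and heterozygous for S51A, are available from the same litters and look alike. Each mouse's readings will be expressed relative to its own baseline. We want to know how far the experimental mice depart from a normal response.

Reference group. The normal response will be estimated from Cre-negative heterozygous carriers. Wild-type mice will be added if one endogenous allele may be inadequate. The two Cre-negative genotypes will not be combined: this dose causes extensive hepatocyte death in rescued homozygotes and kills them within three days, while most heterozygous carriers survive. Normalizing each mouse to its own baseline cannot remove a defect that emerges only after injection.

Status of rescued homozygotes. These will form a separate group of possible partial loss-of-function mutants. Transcript levels will not be accepted as evidence of full rescue, because the large increase in liver eIF2α mRNA yields a protein increase of under half. The plan does not depend on whether the deaths reflect too little wild-type protein, as seems likely, or uneven expression.

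Recording window. Four days is not feasible for homozygotes at this dose. We will first try ending the comparison at 24 hours, and move earlier if they are already deteriorating. Longer recordings will require a lower-dose pilot. Humane endpoints will apply throughout, and removals will be reported by genotype as outcomes, since they are not random missing data.

Contrasts. A mixed model will include group, time and their interaction, with mouse as a random effect. Experimental mice versus heterozygous carriers will measure the total departure from normal, which cannot be assigned wholly to fat. Experimental mice versus Cre-negative homozygotes will measure what deleting the transgene in adipocytes changes. Comparing the two Cre-negative groups will show any shortfall in rescue.

Conditions for changing the reference. Rescued homozygotes may serve as normal controls only after a few match heterozygous carrier littermates in weight, clinical signs and ALT over the entire chosen window, and then in the metabolic readouts. Any change of stressor, dose or duration will require a new check. Otherwise, all claims about departure from normal will rest on the heterozygous carriers.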